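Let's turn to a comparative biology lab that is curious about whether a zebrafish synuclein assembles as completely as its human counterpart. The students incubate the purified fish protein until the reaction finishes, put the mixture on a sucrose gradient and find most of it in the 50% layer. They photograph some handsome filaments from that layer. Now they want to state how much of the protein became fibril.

An experienced eye notices that nothing was removed before loading. Dense oligomers can share that layer with fibrils, and pictures cannot weigh either. So first pellet the fibrils in plain buffer, at 100,000g for thirty minutes, leaving the oligomers suspended. One minus the ratio of supernatant to total concentration gives the fibril fraction. Then run the supernatant on the gradient, where monomer stays on top and anything deeper counts as oligomer. We know this mostly from one γ-synuclein variant, so for the fish protein, confirm by microscopy that the spin clears fibrils.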